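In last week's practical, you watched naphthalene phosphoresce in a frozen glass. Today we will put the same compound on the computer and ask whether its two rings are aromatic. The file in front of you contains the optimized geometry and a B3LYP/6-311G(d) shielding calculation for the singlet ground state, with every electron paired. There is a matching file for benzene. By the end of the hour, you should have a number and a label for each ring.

Shielding data arise because an applied magnetic field sets electrons circulating, and their motion creates a field of its own. Above an aromatic ring, the induced field opposes the applied one. Above an antiaromatic ring, it reinforces it. The program calculates this response from the electronic state you specify, so the numbers are only as good as its description of that state.

For the triplet responsible for last week's glow, we would have to be careful. Unrestricted B3LYP exaggerates T1 antiaromaticity in small acenes by roughly 10 to 30 ppm in NICS(1)zz relative to full π-space CASSCF. We would use CASSCF or, failing that, compare with UHF. But our file describes the closed-shell ground state. Ordinary B3LYP is suitable for assigning these rings, and we can go straight ahead.

First, check that the calculation converged and that the molecule lies in the xy plane, so that z points out of the rings.

Second, average the coordinates of each ring's six carbons to find its center. Locate the probe there and the one 1 Å above it. If either is missing, add a ghost center and rerun the job with gauge-including atomic orbitals.

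Third, read the zz component of the shielding tensor at the upper probe and reverse its sign. That gives you NICS(1)zz. The two rings are equivalent by symmetry, so your answers should agree.

Fourth, do the same for benzene, which should come out in the neighborhood of −30 ppm and gives you a scale.

Fifth, assign the labels. A clearly negative value is aromatic, a clearly positive value is antiaromatic, and one within a few ppm of zero is nonaromatic. Expect both naphthalene rings to be plainly aromatic.

Finally, confirm that isotropic NICS(0) and NICS(1) are also negative. Write down your values with the state, functional and basis, and report them as they stand.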